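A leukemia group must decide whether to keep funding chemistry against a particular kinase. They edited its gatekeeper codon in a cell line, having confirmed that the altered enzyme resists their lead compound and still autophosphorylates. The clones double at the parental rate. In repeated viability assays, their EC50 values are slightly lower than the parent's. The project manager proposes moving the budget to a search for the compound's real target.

**1. Do these data justify moving the budget?**

They do not yet. A gatekeeper mutant can lose half its activity while cells keep dividing normally, apparently by depending more on another kinase. If the lead also inhibits that backup, sensitization can cancel or outweigh resistance.

**2. What should the group measure before deciding?**

They should compare drug-free phosphorylation of a separate substrate by equal amounts of each enzyme, since autophosphorylation can survive a loss of substrate activity. Next, they should test the lead against paralogs and coexpressed pathway kinases to find candidate backups. Finally, they should titrate four compounds on parent and clones: the lead, a selective backup inhibitor, a backup-sparing target inhibitor that the mutant enzyme resists, and an unrelated drug. Each gives R = EC50(mutant)/EC50(parent), with confidence intervals from log ratios across enough independent experiments to resolve 1.5-fold shifts.

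**3. What if only the lead and the backup inhibitor give R below one?**

That supports compensation, so the original comparison neither rejects nor validates the target. Evidence for this mechanism is limited and indirect, so they should check whether restoring full kinase activity removes the hypersensitivity.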